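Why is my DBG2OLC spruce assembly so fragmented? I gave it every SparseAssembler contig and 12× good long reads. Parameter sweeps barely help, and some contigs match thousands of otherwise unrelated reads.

Giving it every contig is the likeliest cause. DBG2OLC finds overlaps through shared contigs, so one that matches thousands of unrelated reads creates false links and tangles the graph. Spruce is full of such repeats, and tuning thresholds won't make them unique. Tiny contigs and shallow, often erroneous ones also make poor anchors.

Map the Illumina reads back, plot contig depth against length and find the single-copy band where long contigs cluster. Start by keeping those at half to 1.5 times its central depth and longer than about 300 bp. Spruce is heterozygous, so half-depth contigs can be real, and I'd test a lower floor too. Also drop those hit by far more long reads than expected, starting at about 50 for your 12× data. This removes organelle contigs too. Expect to lose most contigs and much of their sequence, which the long reads can still carry into the assembly.

Rerun in a fresh directory with LD 0, since the old compressed reads will be invalid. Start with k 17, KmerCovTh 2, MinOverlap 20, AdaptiveTh 0.001 and RemoveChimera 1, then sweep AdaptiveTh up to 0.01. The gain is uncertain, so compare total length and N50 with an unfiltered run at identical settings, and check BUSCO and read mapping. Use the same filtered contigs for consensus.

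To save time, first check on a subset that most long reads still hit several retained contigs. If they don't, relax the cutoffs or rebuild the contigs with a different k. If anchoring is good but the assembly stays fragmented, coverage or read length is probably limiting, and I'd add longer reads to reach 20 to 30×.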